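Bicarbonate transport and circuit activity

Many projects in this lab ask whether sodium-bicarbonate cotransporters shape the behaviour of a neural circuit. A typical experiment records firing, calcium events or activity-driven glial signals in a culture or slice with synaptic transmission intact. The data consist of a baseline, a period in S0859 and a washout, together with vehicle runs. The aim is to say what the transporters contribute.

Such recordings can reflect lost GABA-A signalling, because 50 µM S0859 can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic ones.

1. Test focal isoguvacine responses at your dose and exposure, since the evidence covers only one concentration in culture. Include tetrodotoxin so that network quietening cannot imitate block.
2. Compare current-voltage slopes, because receptor block lowers conductance, whereas altered gradients mainly shift reversal.
3. Match any block with gabazine to learn whether it could explain your readout.
4. Claim transporter involvement only if a manipulation preserving GABA-A conductance, preferably genetic, agrees. Washout cannot separate the two actions.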